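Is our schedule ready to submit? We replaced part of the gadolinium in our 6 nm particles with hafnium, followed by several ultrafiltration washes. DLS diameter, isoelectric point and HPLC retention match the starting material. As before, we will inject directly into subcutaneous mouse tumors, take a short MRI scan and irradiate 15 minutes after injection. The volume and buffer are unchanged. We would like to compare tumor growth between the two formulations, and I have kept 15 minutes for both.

A hurried review would postpone your irradiation to wait for blood clearance, which could simply give the injected material time to leave the tumor.

That concern belongs to intravenous dosing. Reprocessing can shift particles near the renal threshold by a nanometer or two without changing DLS readings. They may then circulate longer, so the old interval arrives while healthy tissue is still exposed. Such work calls for Taylor dispersion sizing and a fresh blood and tumor time course.

You are placing the particles directly in the tumor and treating within minutes. Your interval does not rely on the kidneys removing a circulating dose, so keep 15 minutes for both formulations and proceed normally.

1. Measure the metal concentrations of both stocks by ICP-MS. Decide beforehand on the basis for matching doses, such as total moles of metal, and prepare equal volumes.

2. Enroll mice within a predefined tumor size range. Randomize them to vehicle, original particle or hafnium particle, each with and without radiation. Set group sizes from your model's variability and the smallest difference worth detecting.

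3. Inject slowly with your established needle placement and rate. Record the time and any backflow.

4. Use the planned scan to confirm placement and coverage. Apply the same predefined rule for failed injections to both formulations. Do not read equal brightness as equal particle content, because the new particles carry less gadolinium.

5. Irradiate at 15 minutes with identical dose, field and anesthesia. Stagger the injections so that no animal waits longer, and handle unirradiated mice in the same way.

6. Have someone blinded to treatment follow tumor volume, body weight and skin reactions until the approved endpoints.

7. Compare growth between the two irradiated particle groups, interpret it against the controls, and report the difference with its confidence interval.

You can submit the schedule with the timing as written.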